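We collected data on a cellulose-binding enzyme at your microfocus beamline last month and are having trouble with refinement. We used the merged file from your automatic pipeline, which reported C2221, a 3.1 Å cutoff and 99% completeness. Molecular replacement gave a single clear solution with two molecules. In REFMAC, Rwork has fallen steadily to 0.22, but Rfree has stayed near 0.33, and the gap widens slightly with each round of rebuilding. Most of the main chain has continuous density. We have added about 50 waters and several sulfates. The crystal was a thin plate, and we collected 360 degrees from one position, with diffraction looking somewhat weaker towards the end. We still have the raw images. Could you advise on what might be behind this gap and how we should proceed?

The most likely cause is overfitting, since 3.1 Å data constrain a model weakly and your gap grows with rebuilding. Radiation damage may be contributing, and the space group deserves a check before you build further.

First, remove the waters and keep only sulfates with strong density and sensible contacts. In REFMAC, use local NCS restraints and run 40 cycles with ProSMART restraints from a high-resolution homologue or a confident predicted model. Then replace the ProSMART restraints with jelly-body restraints at sigma 0.01 for 20 cycles, so the model is first pulled towards the reference and then relaxes into your data. Keep automatic weighting, which usually gives a better Rfree than a small fixed weight, and tighten it only if the bond RMSD stays much above 0.01 Å. Leave out riding hydrogens (MAKE HYDROGEN NO), as they tend to raise Rfree slightly in REFMAC at this resolution. This may vary with version, so compare runs with and without them if clashes persist.

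Keep B factors tightly restrained and try one TLS group per chain. If overfitting is responsible, Rwork will rise while Rfree holds or falls, leaving a gap of roughly 0.05. Confirm that you have used the same free set throughout.

Next, reprocess the images with xia2/DIALS or XDS and inspect the scaling B factor and Rmerge against image number. A steady decline suggests damage, whereas variation repeating every 180 degrees suggests plate orientation or centring. For damage, try the first 180 degrees, which should be nearly complete in this symmetry. Cut where CC1/2 falls to about 0.3, carrying over your free flags. Check for anisotropy too, which is common in plates, and try STARANISO if it is marked.

If Rfree remains high, examine the L-test and translational NCS results in Xtriage or AIMLESS. A monoclinic P21 crystal with pseudo-merohedral twinning can mimic C2221 and still give a clear molecular replacement solution. An abnormal L-test would move this to the top of the list. Reprocess in P1 and use Zanuda to compare subgroups, choosing any new free set in the highest lattice symmetry. Use twin refinement only with such evidence, because it can lower R factors without improving the model.

Finally, check for register errors with MolProbity and try PDB-REDO. If the data prove limiting, collect again with a helical scan along the plate to spread the dose.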